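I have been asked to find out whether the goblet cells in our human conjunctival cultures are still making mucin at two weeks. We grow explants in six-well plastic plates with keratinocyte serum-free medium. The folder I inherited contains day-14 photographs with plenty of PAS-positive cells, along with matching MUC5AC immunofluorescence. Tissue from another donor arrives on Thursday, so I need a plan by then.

A goblet cell can hold mucin after it has stopped making any. These photographs could show leftover stores, and so could mucin in the medium. I need to follow production over time.

Thursday matters most, because much of the loss comes in the first week. I will freeze RNA and protein from dispase-isolated epithelium that day, then harvest sister outgrowths on days 7 and 14, leaving out the explants.

First comes MUC5AC RT-qPCR against several stable reference genes. I can believe a negative only if those genes and the fresh sample's MUC5AC amplify. Next I will blot reduced lysates from a 3–8% Tris-acetate gel and quantify the MUC5AC smear at about 500 kDa and above, since smaller bands can linger. I also need UEA-1 lectin assays of lysate and medium, with equal collection intervals, divided by total cell protein.

I will say yes only if transcript, full-size protein, storage and secretion all hold up, judged alongside the fresh cells. There are no validated cutoffs, so sister-well variation and pilot donors must set mine. Stained cells without transcript will fail.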